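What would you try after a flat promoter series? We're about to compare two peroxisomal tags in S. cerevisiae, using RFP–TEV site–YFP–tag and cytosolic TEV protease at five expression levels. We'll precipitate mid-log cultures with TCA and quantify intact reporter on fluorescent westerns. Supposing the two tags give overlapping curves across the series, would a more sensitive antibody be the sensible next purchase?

Best answer: Consider what the band has to survive between import and harvest. You are treating a compartment as a refuge, although its entrance admits proteins along with their binding partners. Whenever the attacker must bind its target, such an entrance may let both through, and survival stops being a fair count of entry.

Your protease probably gets into peroxisomes this way, though its entry is inferred and hasn't been demonstrated. Cutting inside would remove intact reporter before the TCA ever touched the cells. Curves can overlap at every protease level for tags that differ tenfold, and a better antibody would only measure the same loss more clearly.

Put the money into microscope time, because cutting inside the organelle doesn't move the RFP back out. Dilute overnight cultures 50-fold into synthetic glucose medium and shake for six hours at 30 °C. Take live confocal images at 100×, with fixed settings and no saturated pixels. Find peroxisomes in the YFP channel, subtract background, and call the peroxisome-to-cytosol RFP brightness ratio B.

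Peroxisomes occupy a fraction v ≈ 0.0085 of the cell, so convert brightness to amount with f = Bv/(Bv + 1 − v). Compare f between tags at whichever shared promoter leaves both RFP pools measurable. The higher value marks the faster tag.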